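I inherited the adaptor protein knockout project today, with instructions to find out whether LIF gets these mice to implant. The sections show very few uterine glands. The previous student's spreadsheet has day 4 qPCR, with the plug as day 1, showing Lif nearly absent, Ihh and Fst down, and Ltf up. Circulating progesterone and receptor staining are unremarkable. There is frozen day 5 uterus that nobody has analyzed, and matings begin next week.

My first instinct is to put LIF back on day 4, when the glands would have made it. But those Ihh and Fst values bother me. The hormone is there and the tissue is responding sluggishly. If priming is merely slow, I could inject too soon, see nothing and abandon a rescue that would have worked a day later.

So the freezer comes first. I will run Ihh, Hdc, Fst and Ltf on knockouts from both days beside day 4 controls. I am looking for the first three to catch up and Ltf to drop. The case for a day's delay rests on just one mutant line, so I want my own measurement. If the progesterone targets never come up, I should not expect much from waiting.

Supposing day 5 looks receptive, I will give 50 µg LIF intraperitoneally at 09:00 that day and collect after blue dye on day 6. COX2 around the embryos will tell me whether the bands are real attachments. I need vehicle-injected knockouts on day 6 too, or I might credit LIF for embryos that attached anyway. Spare protein goes to a day 4 arm.

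Attachment will not tell me whether the decidua is sound. My day 7 rescued animals belong beside day 6 controls, so that both have had equal time since attaching. I will measure Bmp2 and Wnt4 and look for vessels in the primary decidual zone, which should have none.

If the decidua is poor, diapause lets me hold the embryos while progesterone works for longer. Both genotypes would be ovariectomized on the morning of day 4, then get 2 mg progesterone subcutaneously daily from day 5 through collection. On day 9 I would give 25 ng estradiol subcutaneously plus 50 µg LIF, checking attachment on day 10 and decidua on days 11 and 13. Even full recovery would leave live births an open question.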